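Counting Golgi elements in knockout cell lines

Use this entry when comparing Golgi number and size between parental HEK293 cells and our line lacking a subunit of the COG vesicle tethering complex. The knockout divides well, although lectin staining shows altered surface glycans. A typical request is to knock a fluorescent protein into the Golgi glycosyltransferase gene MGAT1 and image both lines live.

1. List the mutant's defects, because healthy growth does not establish that a tag is safe.
2. Exclude glycosylation enzymes, including MGAT1, and their sugar transporters. Tagging may further weaken the pathway, and faulty recycling can deplete them, mimicking lost Golgi. Yeast Anp1 and Mnn9 carry both risks in ecm9Δ cells.
3. Choose a protein outside the impaired pathway, preferably one already tagged in this knockout, since its tolerance is known.
4. Check its location and its total and punctate fluorescence in both lines before counting, because dim structures get missed.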